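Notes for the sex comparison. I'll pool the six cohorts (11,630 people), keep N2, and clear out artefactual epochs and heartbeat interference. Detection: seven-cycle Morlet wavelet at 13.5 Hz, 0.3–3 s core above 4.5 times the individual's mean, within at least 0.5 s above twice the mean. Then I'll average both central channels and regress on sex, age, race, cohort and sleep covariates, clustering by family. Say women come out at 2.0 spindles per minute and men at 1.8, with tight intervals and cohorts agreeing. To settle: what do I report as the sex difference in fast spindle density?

Any spindle count depends on the detector, and agreement among cohorts cannot exclude a bias they all share. To create your gap, though, the detector would have to favour women by about 11%. The obvious route is their tendency to have larger scalp EEG amplitudes, but a threshold relative to each person's mean cancels overall scaling. Differences in how far spindles stand above background could still affect the size of the gap, though nothing here suggests that they explain it.

Women's spindles may also be slightly faster, and so match the wavelet differently. However, seven cycles at 13.5 Hz gives a frequency standard deviation of roughly 2 Hz. A shift of a few tenths of a hertz near the centre changes the response by only a few percent at most, which is unlikely to account for the result.

Assuming those are your adjusted means, report that women have 0.2 more fast spindles per minute of N2 than men (2.0 versus 1.8, about 11% higher) at central channels, consistently across six cohorts. Give the family-clustered confidence interval, and state the wavelet and thresholds, since they define the absolute densities.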